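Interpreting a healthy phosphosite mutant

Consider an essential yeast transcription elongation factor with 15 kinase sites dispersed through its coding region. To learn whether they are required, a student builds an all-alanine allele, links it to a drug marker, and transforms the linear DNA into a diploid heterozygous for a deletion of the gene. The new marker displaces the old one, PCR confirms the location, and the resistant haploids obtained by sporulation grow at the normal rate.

This result cannot be interpreted until the haploids are genotyped. Correct targeting does not guarantee that every substitution arrived, because wild-type sequence on the homologous chromosome can replace some of them. The resulting partial mutant may thrive even when the complete one would die.

The student should amplify the whole gene from haploids descended from several separate transformants, sequence it, and draw conclusions only about confirmed substitutions. Where reversion recurs, a centromeric plasmid bearing the complete allele and native promoter avoids integration. Deletion haploids carrying it are sequenced in turn and compared with a matching wild-type plasmid strain.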